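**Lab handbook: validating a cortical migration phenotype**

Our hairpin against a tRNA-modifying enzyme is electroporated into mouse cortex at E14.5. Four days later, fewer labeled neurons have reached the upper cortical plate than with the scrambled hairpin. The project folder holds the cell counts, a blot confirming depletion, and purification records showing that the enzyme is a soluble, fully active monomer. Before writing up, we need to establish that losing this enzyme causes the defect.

1. Check whether the protein needs a partner. A subunit of an obligate complex can fail to rescue unless its partner is co-expressed. This enzyme is soluble and active alone, so an ordinary add-back is appropriate.
2. Electroporate the hairpin with resistant cDNA at several doses, because too little may rescue only partly.
3. Include scrambled and hairpin-plus-empty-vector groups to define normal and impaired migration.
4. Score positions at E18.5, since delays can resolve after birth. A return to control positioning supports a specific effect.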